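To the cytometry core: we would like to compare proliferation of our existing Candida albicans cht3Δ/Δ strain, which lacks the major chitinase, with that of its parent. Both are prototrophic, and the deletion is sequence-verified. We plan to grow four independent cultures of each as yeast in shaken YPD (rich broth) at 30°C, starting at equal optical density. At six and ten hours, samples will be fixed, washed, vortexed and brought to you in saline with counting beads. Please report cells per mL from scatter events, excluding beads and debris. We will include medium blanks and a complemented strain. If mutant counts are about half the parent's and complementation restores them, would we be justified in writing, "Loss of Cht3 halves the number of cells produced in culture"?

Let's see what that sentence needs. The difference has to come from the deletion, the samples have to be measured comparably, and an event has to represent the same number of cells in both strains.

The first looks well covered by sequence verification and complementation, and prototrophy removes the worry about nutritional markers. Beads take care of the volume analysed, blanks reveal background particles, and four independent cultures should resolve a twofold difference unless they are unusually variable. YPD at 30°C favours yeast growth, so hyphae are not my main concern.

That leaves the step from events to cells. The instrument records one event for each particle crossing the laser, whether it is a single cell or several joined together. And what does Cht3 do? It helps digest the chitin septum between mother and daughter after cytokinesis. Without it, I would expect cells to finish dividing but often stay attached in chains or clusters. Would your preparation release them? Washing and vortexing can disperse loosely stuck cells, but they can't be relied on to break shared wall, and fixation won't help.

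Could that be a big enough effect? Suppose the parent averages 1.5 cells per particle and the mutant three. Identical cell production would then give exactly half as many mutant events. Restoring CHT3 would restore separation, so the complemented strain would recover too. Both time points could show the same deficit, and equal starting optical density says nothing about attachment. Your whole predicted result could therefore appear with no loss of proliferation.

Could we gate around it? A singlet gate would discard the very cells being missed, and scatter won't reliably tell us how many cells a cluster holds. We need to see them, which your fixed samples already allow.

So no, those results alone would support only "half as many particles per mL". Keep the culture design, but examine an aliquot of each counted sample, from all three strains, under the microscope with a wall stain such as calcofluor white. Count cells in a few hundred particles, using one rule for buds, and multiply the mean by events per mL, with clusters included in the gate. Write that cell production is halved only if those corrected counts still show it.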